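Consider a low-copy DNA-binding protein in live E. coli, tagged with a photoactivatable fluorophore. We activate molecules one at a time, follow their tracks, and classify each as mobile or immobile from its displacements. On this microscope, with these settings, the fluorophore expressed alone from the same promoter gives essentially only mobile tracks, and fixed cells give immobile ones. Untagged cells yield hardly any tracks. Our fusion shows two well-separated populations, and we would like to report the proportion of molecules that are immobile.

When should an apparently stationary molecule worry you? The trouble comes when you count faint, persistent spots with only untagged cells for comparison. Free fluorescent protein can pass that test in a sizeable minority of cells, so the count may say little about binding. Labs have had mixed experiences with this, which is why you check it on your own instrument.

Now look at what we were given. The free fluorophore, made from the same promoter and analysed with the same settings, is classified as mobile. Fixed molecules are classified as immobile. This tracking method demonstrably separates the two, and the false stationary population is absent.

So we proceed in the usual way. Calculate an apparent diffusion coefficient for each track of adequate length, apply the validated threshold, and divide the number of immobile tracks by the total number classified. Repeat with independent cultures and report the mean and spread, along with the frame interval and minimum track length. No additional background correction is called for, and that proportion answers our question.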